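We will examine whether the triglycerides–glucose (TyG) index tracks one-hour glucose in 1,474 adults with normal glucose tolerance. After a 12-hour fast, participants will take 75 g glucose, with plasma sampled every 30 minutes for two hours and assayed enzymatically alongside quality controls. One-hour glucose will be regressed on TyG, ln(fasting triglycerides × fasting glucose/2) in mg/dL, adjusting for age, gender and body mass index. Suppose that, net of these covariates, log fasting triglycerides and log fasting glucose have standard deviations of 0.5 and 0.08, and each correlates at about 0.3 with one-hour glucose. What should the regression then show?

Let's write TyG as log triglycerides plus log glucose minus a constant. It responds to whichever term varies more, and the variances are 0.25 and 0.0064, so here it is almost entirely a triglyceride measure. If the terms are independent, its standard deviation is about 0.51.

Could we merely be correlating two glucose readings from the same person? Suppose triglycerides had no relation to one-hour glucose. We would then get a correlation of 0.3 × 0.08/0.51, or about 0.05. With the stated triglyceride relationship, we get (0.3 × 0.5 + 0.3 × 0.08)/0.51, or about 0.34. Fasting glucose supplies only about 14% of the covariance, far too little to explain the association. A modest correlation between the two fasting measures barely changes this.

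We should therefore see a clearly positive association, with a partial correlation of roughly 0.33 to 0.34, explaining about 11 to 12% of the remaining variance, and a t statistic around 14. The slope should be about two-thirds of a residual standard deviation of one-hour glucose per TyG unit, or roughly 20 mg/dL if that deviation is 30. TyG will track one-hour glucose mainly through triglycerides, and only slightly better than triglycerides alone.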